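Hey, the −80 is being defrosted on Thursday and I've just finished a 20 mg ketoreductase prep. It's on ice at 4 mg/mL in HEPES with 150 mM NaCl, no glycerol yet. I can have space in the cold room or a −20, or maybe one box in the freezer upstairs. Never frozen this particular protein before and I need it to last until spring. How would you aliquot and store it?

I'd snap-freeze it in 10% glycerol and take the box upstairs, assuming that's a −80.

1. Measure the activity, then gently mix your 5 mL with 1.25 mL of cold 50% glycerol in the same buffer, giving 3.2 mg/mL.
2. Today, freeze and thaw 50 µL, spin it, and compare its activity with the unfrozen stock.
3. If it survives, freeze the rest as 100 µL aliquots in liquid nitrogen. About 60 tubes will fit in one box. Thaw each only once.

If it loses activity, or upstairs is only a −20, bring it to 50% glycerol and keep it at −20, where it stays liquid. Avoid frost-free freezers, which warm periodically, and use the cold room only for a few days. With an untested protein, I'd keep a quarter in 50% glycerol anyway as insurance.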